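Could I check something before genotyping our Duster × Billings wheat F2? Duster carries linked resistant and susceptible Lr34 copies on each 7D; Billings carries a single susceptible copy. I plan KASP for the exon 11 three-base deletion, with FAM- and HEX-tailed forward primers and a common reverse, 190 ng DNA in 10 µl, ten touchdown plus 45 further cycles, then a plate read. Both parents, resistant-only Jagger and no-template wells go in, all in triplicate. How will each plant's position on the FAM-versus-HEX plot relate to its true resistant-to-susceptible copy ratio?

Let me start with the true ratios. Duster homozygotes have two resistant and two susceptible copies (1:1), heterozygotes have one resistant and two susceptible (1:2), and Billings homozygotes have only susceptible copies. They should segregate 1:2:1, so you need to distinguish 50% resistant template from 33%.

Would the final fluorescence preserve that difference? KASP can report dosage while signal still reflects how much of each product has formed. But 190 ng of wheat DNA is roughly ten thousand haploid genomes, and 55 cycles should take that well into plateau. Each dye comes from a limited pool of reporter cassette, so once the leading allele's signal levels off, the other can catch up. A twofold starting difference is only about one cycle's head start. Competition for the common primer may preserve some skew, but I wouldn't expect enough for reliable calls.

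Your controls won't reveal how much is lost. Jagger and Billings mark the two axes and Duster marks 1:1, but nothing marks 1:2, and triplicates would reproduce the same compression. I'd add F1 DNA or an equal mix of Duster and Billings DNA, then read a pilot plate every few cycles after touchdown to see whether it separates from Duster before plateau. If it doesn't, use digital PCR, a linked codominant marker or F3 progeny tests.

So, as planned, position will tell you which alleles are present, but it won't reliably give their ratio. Roughly a quarter of the plants will sit with Billings on the susceptible axis, and none should sit with Jagger. The other three quarters will probably form one merged or overlapping cluster around Duster, containing both true-breeding plants and heterozygotes.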